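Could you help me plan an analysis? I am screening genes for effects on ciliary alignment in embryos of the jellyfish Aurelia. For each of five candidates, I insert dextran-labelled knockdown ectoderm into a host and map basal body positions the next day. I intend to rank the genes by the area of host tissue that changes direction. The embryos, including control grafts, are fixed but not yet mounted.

Mount them with spacers, because you need to see how each graft healed before ranking anything. In Clytia, a protruding graft can act as an aboral pole and turn distant cells without any candidate knockdown. Ranking by area could therefore reward poor healing.

1. Collect deep actin stacks and inspect side views with basal bodies hidden. Against ungrafted tissue, flag bulges, rosettes and smooth rims of elongated cells.
2. Report flagged fractions for every treatment and analyse those embryos separately. Rank genes using only flush, unflagged grafts against plenty of matched controls.
3. Calculate atan2(Δy, Δx) from apical centroid to basal body, counting unpolarised cells separately. Summarise each embryo by region with circular statistics.
4. Inspect the flanks. Artefactual poles are radial, whereas Clytia core polarity knockdowns reverse aboral neighbours and spare oral and lateral ones.
5. Treat negatives near the Wnt3 source as uninformative.

The evidence is slight and may not transfer to Aurelia. Confirm hits in flat mosaics made by injecting one early blastomere with knockdown reagent and tracer.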